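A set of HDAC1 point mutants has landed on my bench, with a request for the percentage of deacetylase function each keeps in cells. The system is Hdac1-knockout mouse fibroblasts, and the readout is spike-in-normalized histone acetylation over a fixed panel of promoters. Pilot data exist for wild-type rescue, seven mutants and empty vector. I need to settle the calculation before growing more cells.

HDAC2 is what worries me. It shares HDAC1's corepressor partners and often rises when HDAC1 is lost. If any assembling HDAC1 pushes it back down, my empty-vector cells have extra deacetylase that the mutant lines lack. Calling them 0% would make partly working mutants look worse than they are.

I will anchor the scale on a catalytically dead rescue, HDAC1 H141A, grown alongside everything else at matched, near-endogenous expression. Since acetylation falls as activity rises, my formula within each replicate is 100 × (dead − mutant)/(dead − wild type).

Every construct, including H141A, needs a western and a co-immunoprecipitation with its partners. A mutant that fails those could leave HDAC2 elevated, so I will compare it with empty vector and make no claim about its catalysis.

I am reasoning by analogy with EZH2 and EZH1, where the evidence is itself limited. Blotting HDAC2 across the arms and scoring empty vector as its own sample will show whether the concern applies. Should it match H141A, either baseline is fine.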